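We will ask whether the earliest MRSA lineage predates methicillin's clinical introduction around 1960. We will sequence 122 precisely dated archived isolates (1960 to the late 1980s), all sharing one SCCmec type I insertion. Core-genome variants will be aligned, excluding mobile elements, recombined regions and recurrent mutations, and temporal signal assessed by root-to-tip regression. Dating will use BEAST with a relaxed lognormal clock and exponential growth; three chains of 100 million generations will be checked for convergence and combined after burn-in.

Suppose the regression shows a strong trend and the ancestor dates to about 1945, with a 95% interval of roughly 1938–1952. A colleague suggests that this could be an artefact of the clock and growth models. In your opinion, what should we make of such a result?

The colleague's concern is reasonable in principle, because the root lies outside the sampling period and its date depends on both the estimated rate and the tree prior. Converged chains show that the chosen model has been explored adequately, but do not show that it is correct.

The size of the required error matters, however. To overturn the conclusion, the root must move about 15 years, or eight years beyond the recent end of its interval. Dated isolates reach back to 1960 itself, so the extrapolation is short, and the strong regression shows that the sequences carry real information about rate. At a typical S. aureus rate of roughly three substitutions per genome annually, the earliest isolates would lie about 45 substitutions from the root. An ancestor around 1960 would require those changes to have arisen almost at once, followed by decades of much slower, regular evolution. The relaxed clock already allows rate variation, and the main sources of spurious divergence have been excluded. A different growth prior might move the root by a few years, but is unlikely to erase that distance. Comparing the regression intercept and rerunning with a strict clock and constant-size or skyline priors would show the extent of this sensitivity.

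A second question is whether the ancestor was already MRSA. One shared SCCmec type I insertion is most simply explained by a single acquisition at or before the common ancestor. Repeated later acquisitions of the same element are possible but much less economical.

The result should therefore be accepted as good evidence that this lineage, very probably already carrying SCCmec, predates methicillin's clinical introduction. The date is best reported as the mid-1940s, with its interval of 1938–1952. Model choice may affect the exact year, but is unlikely to reverse the order of events.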